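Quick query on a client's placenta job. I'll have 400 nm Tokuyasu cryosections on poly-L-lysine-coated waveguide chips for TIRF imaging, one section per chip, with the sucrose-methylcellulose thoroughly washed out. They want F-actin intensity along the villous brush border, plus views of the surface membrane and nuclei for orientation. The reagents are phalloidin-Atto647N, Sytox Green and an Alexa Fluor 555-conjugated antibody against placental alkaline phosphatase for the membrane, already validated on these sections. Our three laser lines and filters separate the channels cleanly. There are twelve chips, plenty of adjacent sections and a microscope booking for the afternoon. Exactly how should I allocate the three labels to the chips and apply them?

Putting several stains on one specimen works when each reaches its target, none disturbs another and the optics keep them apart. We get those conditions in ordinary fixed cells, so we should see whether a thin section on a waveguide loses any of them. Access is, if anything, better here. Tokuyasu sections contain no resin, the cells are cut open and the methylcellulose is gone, so we need no detergent. Phalloidin needs native filaments, which the usual aldehyde fixation and sucrose protection preserve.

The brush border is where interference would matter, because the antibody and phalloidin both collect there. However, alkaline phosphatase sits on the outer face of the membrane and actin lies inside the microvilli, so they don't compete for sites. Could the dyes exchange energy? Any transfer would run from Alexa Fluor 555 to Atto647N, slightly dimming our orientation marker while leaving directly excited actin fluorescence essentially unchanged. Sytox may show some cytoplasmic RNA, but that won't hide the nuclei or enter the far-red channel.

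Then we have the chip itself. Its evanescent field samples only the bottom part of the 400 nm section, so intensity depends on contact and illumination. That holds equally with one label or three, and normal mode averaging deals with the waveguide's interference pattern. Atto647N can be somewhat sticky on charged surfaces, but ordinary blocking and washing address that. Splitting the labels across adjacent sections would improve none of this, and we would lose exact registration of microvilli thinner than a single section.

Put all three labels on all twelve chips. Block with 1% BSA in PBS, apply the antibody under its validated conditions and wash. Apply phalloidin (about 150 nM) and Sytox Green (about 0.5 µM) together in PBS for 20 minutes in the dark, wash three times and mount in aqueous medium. Image the channels sequentially, far-red first, with identical actin settings throughout. I am confident this routine triple stain will work.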